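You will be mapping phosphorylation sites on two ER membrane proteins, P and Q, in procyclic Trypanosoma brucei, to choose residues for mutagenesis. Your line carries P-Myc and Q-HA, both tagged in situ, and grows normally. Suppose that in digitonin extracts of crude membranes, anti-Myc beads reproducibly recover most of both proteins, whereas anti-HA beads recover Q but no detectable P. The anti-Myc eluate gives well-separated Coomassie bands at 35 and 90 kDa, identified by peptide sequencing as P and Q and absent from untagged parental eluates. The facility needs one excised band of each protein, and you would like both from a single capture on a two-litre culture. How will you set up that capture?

The anti-Myc capture already gives what the facility needs, namely two well-separated Coomassie bands identified as P and Q. The awkward observation is the failed reciprocal capture, so I would first consider whether it makes either band unsuitable for mapping.

Expecting a pull-down to work in both directions assumes that both tags are accessible and harmless, and that the tagged protein represents the whole population. Trypanosomes are diploid, so tagging in situ can leave an untagged allele. P might therefore associate with untagged Q while Q-HA binds poorly, and normal growth would not exclude that. However, recovering most of Q with anti-Myc argues against a large excluded population, and untagged Q would be perfectly good material for choosing residues anyway.

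The HA epitope could instead be buried in the complex, leaving only free Q available, or antibody binding could displace P. Either would explain the asymmetry without compromising the Myc eluate. Simple sticking to the beads is unlikely because the parental eluates lack both bands, and peptide sequencing answers the worry that they are antibody chains. Whether the proteins touch directly does not matter for cutting them out.

Selecting an unusual phosphorylated fraction of Q would matter more. But since the capture recovers most of both proteins, it should represent their main populations, although a site confined to the uncaptured remainder could be missed. That small risk does not justify retagging or adding an HA step, which would probably lose P.

I would put the whole two-litre preparation through one anti-Myc capture, keeping the proven proportions of digitonin, membrane protein and beads, and excise the 35 and 90 kDa bands from the same gel. My one added precaution would be phosphatase inhibitors in cold buffers from cell breakage through the washes. I am confident this will supply both proteins, though less sure that every site will be detected, since that depends on occupancy and peptide coverage.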